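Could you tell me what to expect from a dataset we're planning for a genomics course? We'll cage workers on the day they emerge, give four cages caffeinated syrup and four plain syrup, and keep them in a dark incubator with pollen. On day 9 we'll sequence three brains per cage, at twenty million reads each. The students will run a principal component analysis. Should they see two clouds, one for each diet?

Your prediction assumes that animals of one age form one population until you treat them. If some have crossed into a new phase of life ahead of the rest, the sample already has a division in it, and a method that finds the largest variation may show you that one first.

Caged workers have such a division by day 8. Some are nurse-like and others forager-like, even without light or flight. About ten times as many brain genes can track this state as respond to gut microbiota. I can't give you the ratio for caffeine, but I suspect that any clouds you get will cut across the diets. Your students might decide that caffeine does nothing or, if forager-like bees happen to fall mostly in one group, that it does a great deal.

To find out, assign each bee a state before you order libraries. Collect more than you need, at random, and run GC–MS on hexane extracts of their unwashed, gutted abdomens. Cluster the cuticular hydrocarbon profiles with those of known nurses and foragers from your hives. Shrunken hypopharyngeal glands and lighter bodies and guts should support the forager-like label. If caffeine changes how many bees are forager-like, select randomly and have the class analyse with and without state. Otherwise, sequence the same mix from each diet, and have them colour the plot by both diet and state.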